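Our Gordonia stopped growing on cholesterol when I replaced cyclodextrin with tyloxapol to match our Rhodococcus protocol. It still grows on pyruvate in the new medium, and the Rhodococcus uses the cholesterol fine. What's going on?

My best bet is that your Gordonia can't get at the cholesterol in tyloxapol. The two carriers aren't interchangeable: some cholesterol degraders need cyclodextrin, some need tyloxapol, and others manage with either or neither. Whether this reflects dissolution, uptake or toxicity is unclear. Your controls show that the Gordonia tolerates tyloxapol and that the cholesterol is available to the Rhodococcus, but not that it is available to the Gordonia. The fix is to restore cyclodextrin.

There are two other possibilities. Cholesterol or one of its metabolites may become inhibitory with detergent present, which growth on pyruvate alone wouldn't reveal. Less likely, the earlier growth was on the cyclodextrin or a solvent added with it, particularly if you used unmodified cyclodextrin.

To separate these, inoculate washed cells at an OD600 of about 0.05 into duplicate flasks, using 0.5 mM cholesterol where included:

- Run the old medium with and without cholesterol, keeping any solvent the same. Similar growth in both means the carrier was the food, so retest with methyl-β-cyclodextrin and no solvent.
- Add tyloxapol to the old cholesterol medium. Growth here points to poor delivery in the new recipe.
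- Run pyruvate plus tyloxapol with and without cholesterol. Poorer growth with cholesterol indicates inhibition, so try 0.1 to 0.2 mM or drop the detergent.
- Try finely dispersed cholesterol with no tyloxapol, a tenth of your current level and the full amount. Growth only at the lower levels means the detergent is interfering. If all three fail while the old medium works, the strain needs the cyclodextrin.

Allow two weeks, since you may just have a long lag, and use a cholesterol-grown starter if you can. Follow protein and residual cholesterol, because crystals and clumps make OD unreliable. Extract whole cultures so that sterol stuck to cells or glass isn't counted as consumed.

If you need one protocol for both strains, try the Rhodococcus in your cyclodextrin recipe before switching. It may need its tyloxapol, in which case keep the same base medium and give each strain its own carrier.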